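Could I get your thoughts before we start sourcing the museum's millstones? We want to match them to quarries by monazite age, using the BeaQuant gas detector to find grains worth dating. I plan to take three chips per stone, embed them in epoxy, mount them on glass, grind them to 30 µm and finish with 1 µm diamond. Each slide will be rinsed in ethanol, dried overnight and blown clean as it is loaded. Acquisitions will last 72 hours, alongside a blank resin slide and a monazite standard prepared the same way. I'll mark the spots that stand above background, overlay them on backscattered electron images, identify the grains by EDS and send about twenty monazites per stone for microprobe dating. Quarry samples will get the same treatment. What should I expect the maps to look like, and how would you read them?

Expect mostly empty maps with scattered, fuzzy clusters of counts. For monazite with several percent thorium, I estimate that an exposed 50 µm grain will give a few tens of alpha counts at most in 72 hours, and a 20 µm grain only a handful. Those figures could be out severalfold, but the maps should favour large, thorium-rich grains. Alphas escape from only the top few tens of micrometres and then travel through the gas, so clusters may look wider than their sources.

Many spots will probably be zircon, allanite, xenotime or thorite, which your EDS step will sort out. Others may have no visible source because the grain lies just below the polish. Radon daughters collected during drying are a small concern, since most decay within hours, and the blank and standard should reveal any general trouble with outgassing or charging.

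Two risks are less well covered. Potassium in feldspar and mica emits betas, creating a patchy background that a resin blank cannot reproduce. Millstones are also often porous, and pits or loose particles could trigger small discharges that mimic hot grains. These should tend to arrive in bursts, whereas real decays accumulate steadily. Neither would produce a false date, but both could waste microscope time.

Keep your preparation as planned, but build the maps from high-amplitude alpha events, setting the threshold on your standard, and view each run as three 24-hour blocks to reject bursts. Read a steadily accumulating cluster as a candidate for EDS, with brightness reflecting size, depth and thorium or uranium content rather than age. An empty patch means only that no sufficiently active grain lies near the surface, so it should not count against a quarry match.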